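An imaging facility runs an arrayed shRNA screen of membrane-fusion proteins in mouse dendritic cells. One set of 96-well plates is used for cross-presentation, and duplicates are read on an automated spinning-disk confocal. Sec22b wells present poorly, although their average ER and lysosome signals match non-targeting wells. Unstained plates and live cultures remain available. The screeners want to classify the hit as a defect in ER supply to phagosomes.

The usual approach accepts normal well averages for standard organelles as proof of selectivity, but it never examines storage endosomes.

**Question 1. Why does that omission matter?**

Sec22b shRNA can practically abolish this compartment, identified by insulin-regulated aminopeptidase (IRAP) and syntaxin 6. Cells lacking IRAP mature their phagosomes prematurely and cross-present badly despite continued ER supply. The screen could therefore exaggerate that supply's importance.

**Question 2. How should the spare plates be analysed?**

Combine Sec22b staining with IRAP, syntaxin 6, GM130 and either LAMP1 or TAP1, splitting panels across wells as necessary. Include EEA1 if possible. Capture at least ten planes, avoiding saturation and disabling automatic exposure so all conditions share settings.

Most importantly, segment individual cells and plot each marker's mean against Sec22b. Endosome loss predicts strong positive correlations for IRAP and syntaxin 6. Expect a weak correlation for EEA1, a negative one for GM130, and steady LAMP1 or TAP1. Preserved IRAP and syntaxin 6 argue against this explanation.

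Syntaxin 6 also resides in the trans-Golgi network. On sum projections, divide integrated density by area inside and outside the Golgi, then compare outside-to-inside ratios between conditions. A shifted ratio suggests altered distribution, while proportional dimming indicates general loss.

**Question 3. What follows if the compartment is depleted?**

Feed live cells ovalbumin beads for 20 minutes and chase for zero or 40 minutes. Isolate phagosomes and quantify LAMP1, Rab7 and residual ovalbumin cytometrically. Premature marker arrival and faster degradation would mimic IRAP deficiency. Assess ER supply separately using phagosomal calnexin or TAP, preferably beside IRAP-knockout cells. An inhibitor is no replacement, because it lowers presentation without detectably affecting maturation. Similarly, inactive IRAP restores endosomes but not presentation.

Finally, attempt rescue of both readouts with shRNA-resistant Sec22b, or knock out Sec22b. The endosome finding depends on one possibly off-target hairpin and has not been shown to cause the presentation defect.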